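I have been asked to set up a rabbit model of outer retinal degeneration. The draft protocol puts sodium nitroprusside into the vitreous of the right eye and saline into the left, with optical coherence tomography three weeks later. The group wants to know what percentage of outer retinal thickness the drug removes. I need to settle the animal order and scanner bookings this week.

I cannot assume those left eyes will stay healthy. In ground squirrels, damaging nitroprusside doses can injure the opposite eye too, shrinking or erasing the difference between sides. That evidence is thin and may not extend to rabbits, so my design must check.

I will randomize additional rabbits to saline in both eyes and scan everyone before injection. Each eye's loss is 1 − final thickness/baseline thickness. The drug effect is mean loss in nitroprusside eyes minus mean loss in saline-only rabbits. Comparing the dosed rabbits' left eyes with those same controls will test whether they suffered too.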